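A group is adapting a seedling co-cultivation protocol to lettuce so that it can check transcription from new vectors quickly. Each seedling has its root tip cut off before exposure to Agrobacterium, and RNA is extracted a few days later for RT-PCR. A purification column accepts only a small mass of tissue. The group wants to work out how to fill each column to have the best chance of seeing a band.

Let organ i supply mass mᵢ, with tᵢ transgene transcripts per unit mass. Assuming similar RNA yields, the signal from a fixed input is proportional to Σmᵢtᵢ / Σmᵢ. This weighted average cannot exceed the largest tᵢ, so the best sample is the most strongly expressing organ alone.

The position of the wound does not tell us which organ that is. Ice plant seedlings treated with EHA105 transform more often when their root tips are cut, yet they stain for GUS mainly in cotyledons and not in roots. Cotyledons are therefore the sample there. That pattern has a narrow basis and cannot be assumed for lettuce.

To rank the lettuce organs approximately, stain whole seedlings given intron-containing GUS, which bacteria cannot splice, under matching conditions. Harvest the best organ from unstained siblings, pooling n = target mass / organ mass per seedling. If a fraction p of seedlings stain, and a fraction c of those stain in that organ, about npc will contribute signal. This counts seedlings, so expressing cells may still be scarce.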